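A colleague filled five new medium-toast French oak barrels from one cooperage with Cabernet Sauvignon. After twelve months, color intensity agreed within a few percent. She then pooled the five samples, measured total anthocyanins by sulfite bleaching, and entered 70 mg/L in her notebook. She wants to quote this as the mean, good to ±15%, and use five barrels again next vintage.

Matching color cannot justify that precision. Bleaching estimates anthocyanins by subtraction, leaving a small remainder in aged wine. Its between-barrel coefficient of variation (CV) can be 30–50%, roughly tenfold that of color. She should assay the barrels separately and calculate the 95% interval as ±t × CV/√n. At 37%, five give ±46%, and ±15% takes about 26. Before expanding or dropping anthocyanins, she should try HPLC or the pH-differential assay on those same samples. Limited evidence from other wines suggests CVs of 3–10%, for reasons still unknown.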